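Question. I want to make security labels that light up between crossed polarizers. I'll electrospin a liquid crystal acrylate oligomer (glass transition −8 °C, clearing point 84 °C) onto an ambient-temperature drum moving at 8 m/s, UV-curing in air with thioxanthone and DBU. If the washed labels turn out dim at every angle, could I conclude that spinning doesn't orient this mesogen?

Best answer. People usually blame a slow drum, but 8 m/s is a workable speed for these materials. The difficulty is that you'd be judging a temporary state from whatever a reaction managed to capture. When capture is slow, order that formed and then faded looks just like order that never formed.

Your mesogens could be oriented on arrival and then relax, because the fibers are above their glass transition and only crosslinking holds them. Undercured material also leaves in the wash. Both would dim the labels and count unfairly against the mesogen.

Before rejecting it, try for earlier gelation. Surprising as it sounds, a warmer drum can improve alignment as well as fiber definition in this system, probably because cure speeds up more than relaxation. The evidence is only qualitative, so run a pair, one unheated and one with the surface held near 50 °C by an infrared lamp. After washing in dichloromethane, compare areas of similar thickness by polarized microscopy, and look for fusion by electron microscopy.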